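When choosing old pinned insects for genome sequencing, don't assume that more tissue means a better library. Single pinned Drosophila melanogaster about 100 to 200 years old usually give good genomes. Males do so more reliably, although they weigh roughly 1 mg alive, against 1.8 mg for females. Expect weak genomes, with low depth or breadth of coverage, from about half of females and seldom from males. This sex difference rests on little evidence, and results differ between labs, so check it in your own material.

The cause is unknown. Larger bodies might decay longer before they dry, but other female traits, such as eggs or fat, might instead reduce the usable DNA. Size itself is therefore not an established guide. Whether the pattern holds in other species, in frozen or ethanol-preserved material, or with other extraction methods is open, so check in those cases too.

Before committing scarce specimens, sequence some of each sex from the same collection, and compare autosomal depth and breadth at equal read numbers. A small pilot can miss a difference, so keep comparing as more libraries come in. Confirm sex from the ratio of X to autosomal depth, which is about 1 in females and 0.5 in males.

A workable extraction is to soak the intact fly, still on its pin, in lysis buffer with proteinase K for 2 hours at 56°C without shaking, then purify DNA from the buffer. Wash the fly in water, take it through graded ethanol and acetone, and dry it. This leaves it largely unharmed, with slight fading and some shrinkage of the abdomen. Expect inserts near 50 bp, for which paired 50 bp reads work.

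After full sequencing, a workable flag for a weak genome is depth below 10× or breadth below 80%. Check whether its library still has unsequenced unique molecules. If so, try more reads first, without counting on a rescue. Most weak genomes can still be used by calling only the most frequent base at each site, at the cost of counting one allele instead of two. Variants found in only one genome are commoner when breadth is low, and are often unusually A/T-rich in old flies. Exclude them from analyses sensitive to rare alleles.

Don't reject a male for being small. If one sex does clearly worse in your pilot, favour the other or allow spare specimens, remembering that males supply only one X. Otherwise, choose by your research question and allocate reads library by library.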